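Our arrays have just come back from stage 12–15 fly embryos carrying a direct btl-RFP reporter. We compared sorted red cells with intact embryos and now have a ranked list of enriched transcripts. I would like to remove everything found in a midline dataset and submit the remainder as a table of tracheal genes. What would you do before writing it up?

I would title that table "reporter-positive". The btl enhancer is also active in amnioserosa, lateral ectoderm and endoderm, whose transcripts will survive your midline filter. With such a mixture, trachealess may rise only about twofold.

Inspect your construct at high gain throughout stage 12–15 embryos, then compare sorted-to-embryo qPCR ratios for markers of every red tissue. If others rival the tracheal markers, a specific profile needs a fresh sort using a validated alternative enhancer or two labels overlapping only in trachea. Meanwhile, use your ranking to pick candidates for in situ staining.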